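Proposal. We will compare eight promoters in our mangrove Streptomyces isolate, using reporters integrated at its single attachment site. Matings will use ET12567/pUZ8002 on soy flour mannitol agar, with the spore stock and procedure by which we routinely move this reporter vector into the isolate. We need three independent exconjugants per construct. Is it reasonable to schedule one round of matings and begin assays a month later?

Review. Position effects might seem a threat, but every reporter will occupy the same site.

The timetable depends on a wild strain cooperating under one set of conditions. When those conditions are simply taken over from other organisms, that is a gamble. Some Streptomyces isolates give no exconjugants on this agar despite growing on it, and the whole month would be lost.

Here the necessary uncertainty is missing, because this isolate already accepts this vector from this donor on this medium. Exchanging promoters gives no reason to reopen the choice of agar or donor.

I support the schedule. Mate all eight constructs together by your existing procedure, take the three clones for each from separate plates, verify their integration junctions, and prepare spores for the assays.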